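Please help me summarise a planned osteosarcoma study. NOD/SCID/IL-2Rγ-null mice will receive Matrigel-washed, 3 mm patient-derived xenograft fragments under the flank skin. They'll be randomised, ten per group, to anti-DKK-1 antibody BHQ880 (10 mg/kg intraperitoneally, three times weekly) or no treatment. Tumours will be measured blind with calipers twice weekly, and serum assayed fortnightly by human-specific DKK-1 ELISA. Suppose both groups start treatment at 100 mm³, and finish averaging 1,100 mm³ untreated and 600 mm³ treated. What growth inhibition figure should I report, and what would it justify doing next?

The straightforward figure is 50% tumour growth inhibition. Untreated tumours gained 1,000 mm³ and treated tumours gained 500 mm³, so the baseline-corrected calculation is 100 × (1 − 500/1,000). Comparing final volumes alone gives about 45%, so state your formula. The treated tumours still grew sixfold, which makes this slowed growth with no regression.

Could growing a bone tumour under the skin undo that reading? DKK-1 inhibits Wnt signalling and influences osteoblasts and bone remodelling, and the flank lacks that environment. The benefit in bone could therefore be larger or smaller, and the amount of DKK-1 reaching the blood could differ. However, to create a false treatment effect, the site would have to differ between the groups. Here both have the same implantation site and starting volume, with random allocation and blinded measurement. Flank tumours also develop a blood supply, allowing antibody in and secreted protein out, and a human-specific ELISA attributes the detected DKK-1 to the graft wherever it sits. The site defines the scope of your claim without changing the comparison.

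Report the figure with a confidence interval and individual growth curves, and analyse the repeated measurements with a mixed model on log volume, since the two means alone do not establish significance. Provided the difference is clear against the variation between mice, it justifies testing additional patient-derived lines and moving to an orthotopic model in or beside the tibia. That study could include an isotype control, assess bone destruction and lung metastasis, and examine combination with standard chemotherapy.

The straightforward reading holds, and your summary can say: "BHQ880 inhibited growth of subcutaneous osteosarcoma patient-derived xenografts by 50% relative to untreated controls, supporting further preclinical evaluation."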